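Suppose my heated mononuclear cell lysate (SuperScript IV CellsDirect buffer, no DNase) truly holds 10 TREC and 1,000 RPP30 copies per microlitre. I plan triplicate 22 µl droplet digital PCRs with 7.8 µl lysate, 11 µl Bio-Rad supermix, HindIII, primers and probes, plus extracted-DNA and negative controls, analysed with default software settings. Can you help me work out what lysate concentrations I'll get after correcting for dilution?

Your lysate makes up 7.8/22, or 35%, of each reaction, so the true reaction concentrations are 3.55 TREC and 355 RPP30 copies per microlitre, and the correction factor is 2.82.

With that much lysate, I'd consider what its detergent does to the droplets. The software assumes a fixed droplet volume, so smaller droplets would make both targets read proportionally low, and your extracted-DNA control wouldn't reveal a buffer effect. However, a 10% error needs about a 3.5% change in diameter, and a twofold error about 20%. Size is set largely by cartridge geometry and flow, and the oil and supermix are already formulated to stabilise the interface. A modest shift is plausible, but a large one with normal droplet counts and clean clusters is unlikely. Volume error also cancels in the TREC/RPP30 ratio.

Viscous genomic DNA could also disturb partitioning, but you have only about 26 ng per well, and it has been heated and will be cut with HindIII. That should matter little.

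Expect about 10 TREC and 1,000 RPP30 copies per microlitre after correction, or 2 TRECs per 100 cells. Allow roughly 10 to 20% on the absolute values for droplet calibration, more likely low than high. With 15,000 droplets of nominally 0.85 nl, you should see about 26% positive for RPP30 and 45 TREC positives per well, giving a TREC counting error of roughly 9% across the triplicate. If you need tighter absolute accuracy, run the same purified DNA with and without matching heated lysis buffer.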